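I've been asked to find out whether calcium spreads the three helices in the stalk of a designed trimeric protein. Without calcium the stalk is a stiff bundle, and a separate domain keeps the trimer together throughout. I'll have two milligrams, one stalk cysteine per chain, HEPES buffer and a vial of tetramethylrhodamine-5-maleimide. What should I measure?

These labels will sit on very short leashes, on something that may go from stiff to slack. Any signal that needs them to nestle together will then reflect their freedom as well as their spacing. Slackening could help them pair even as their anchors part.

So the handy 520 nm stacking band might grow with spreading, and I'd call it compaction. It can do that at one channel gate, probably because opening lets the dyes align. I don't know that my stalk will follow suit.

I'll get separation from homo-FRET, the energy hopping between like dyes that lowers anisotropy. I need one batch at 0.05 dye per chain and another at 0.6, both titrated with calcium. Spreading should lift the heavy batch's anisotropy while leaving the sparse batch alone. Mean lifetimes must stay constant too, or quenching could explain the rise. I'll log A520/A554 alongside, purely as a signature of each state.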